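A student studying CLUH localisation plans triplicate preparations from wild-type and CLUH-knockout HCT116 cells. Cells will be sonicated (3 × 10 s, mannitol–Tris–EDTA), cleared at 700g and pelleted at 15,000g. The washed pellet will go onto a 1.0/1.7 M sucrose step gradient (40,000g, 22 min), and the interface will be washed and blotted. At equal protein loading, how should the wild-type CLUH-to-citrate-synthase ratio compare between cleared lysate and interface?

Let's track the two proteins. CLUH is mainly a cytosolic RNA-binding protein, while citrate synthase sits in the mitochondrial matrix. Cleared lysate contains both. Pelleting and washing discard most of the cytosol, and mitochondria collect at the 1.0/1.7 M interface.

Now suppose we got a misleading answer even though the knockout confirmed our antibody. The step it cannot check is sonication, which can rupture mitochondria and release soluble citrate synthase. To erase the expected difference, though, we would have to recover as small a fraction of citrate synthase as of CLUH. After washing and banding, we might roughly expect a few percent of CLUH or less to remain, so nearly all the matrix content would have to be lost. Partial damage is plausible with three short bursts, but destruction on that scale is unlikely. Blotting the 15,000g supernatant would reveal it.

We could also lose real surface association, because EDTA dissociates ribosomes and washing removes loosely bound proteins. That would lower the ratio further, so it affects our interpretation of a faint band without changing the direction.

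We therefore expect the CLUH-to-citrate-synthase ratio to be much lower at the interface than in cleared lysate, probably by severalfold or more. At equal protein loading, citrate synthase should strengthen while CLUH becomes faint or undetectable. That supports most CLUH lying outside mitochondria, while leaving room for transient association with their surface in living cells.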